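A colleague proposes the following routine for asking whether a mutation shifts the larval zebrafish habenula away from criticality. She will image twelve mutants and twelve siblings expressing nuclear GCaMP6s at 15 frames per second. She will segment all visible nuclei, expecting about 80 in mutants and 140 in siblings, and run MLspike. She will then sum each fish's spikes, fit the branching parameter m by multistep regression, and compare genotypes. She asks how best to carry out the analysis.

The acquisition can stand, but the final comparison needs a check on neuron count. Although multistep regression is usually trusted to tolerate subsampling, its estimate falls as neurons are dropped from this kind of recording. The mutants could appear further from criticality simply by contributing fewer nuclei. The probable reason is that spikes from a small, fixed group of cells are pooled into slow frames, a combination that can lower the estimate in a simulated lattice.

I recommend this sequence.

1. Fit m with all neurons as proposed, and record each fish's count.

2. Within each fish, draw random subsets at several sizes, for example 20, 40, 60, 80 and onward to its total. Sum each subset's spikes and refit with unchanged settings. Repeat the draws until the average at each size is stable.

3. Plot average m against count for every fish. This is the step that decides the analysis, because it shows whether going from 80 to 140 cells changes the estimate within one animal.

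4. If the curves are flat over the counts the fish span, use every neuron and compare genotypes as planned.

5. If a curve is still rising at the full count, describe that m as a possible lower bound. With rising curves and unequal yields, the first thing to try is an additional comparison at one count, as large as practical, perhaps 70 here. Give each fish its average over random draws of that size.

6. Repeat at other counts, such as 50 and 60, to see whether the genotype difference survives.

7. Show the matched and all-neuron results together, since matching discards cells, excludes fish below the cutoff, and may leave a bias that varies with true m.

If the movies end up with different frame intervals, compare τ = −Δt/ln(m), where Δt is the interval, in place of raw m. I would approve the plan with these additions, and hold any claim about the mutation until the curves are drawn.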